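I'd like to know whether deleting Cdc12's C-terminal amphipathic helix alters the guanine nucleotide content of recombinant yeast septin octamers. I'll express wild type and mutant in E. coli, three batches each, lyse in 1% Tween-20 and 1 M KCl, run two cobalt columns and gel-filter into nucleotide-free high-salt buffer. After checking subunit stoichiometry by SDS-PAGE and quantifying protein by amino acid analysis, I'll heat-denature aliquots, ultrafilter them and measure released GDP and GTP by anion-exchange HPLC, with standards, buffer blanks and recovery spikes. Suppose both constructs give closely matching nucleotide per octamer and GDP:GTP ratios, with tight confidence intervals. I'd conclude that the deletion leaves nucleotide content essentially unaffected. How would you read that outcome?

The nucleotide we measure is loaded inside E. coli and has to stay with the protein through lysis, two cobalt columns and gel filtration. Could both constructs lose it along the way and end up looking alike? Septin nucleotides sit buried at subunit interfaces and generally exchange slowly in assembled complexes, so wholesale loss is unlikely. Amino acid analysis also gives us absolute occupancy against eight possible sites, so two stripped preparations would be obvious. Some GTP may hydrolyze during purification, but the resulting GDP is part of what the purified octamer contains. That would matter more for a claim about hydrolysis rates.

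Next we ask whether purification selects different populations. The amphipathic helix could hold wild type on bacterial membranes and carry some into the pellet, but detergent and 1 M KCl work against that. The deletion might also disturb assembly, leaving defective subcomplexes behind. However, our question concerns octamers, and gel filtration with the stoichiometry check establishes that we are comparing like with like.

On heating, nucleotide could stick to the filter, hydrolyze or remain in the coagulated protein. The spikes reveal filter losses and conversion of GTP to GDP, along with any effect of salt on the anion-exchange separation. They cannot fully mimic release from a binding pocket, but substantial trapping would show up as low occupancy. To conceal a real difference, it would also have to offset that difference in both the total and the ratio, which is implausible for constructs with identical GTP-binding domains.

None of these risks looks likely to manufacture the agreement, and a helix far from the binding pocket gives us little reason to expect a change. I would go ahead as planned and conclude, with fairly high confidence, that the deletion leaves the nucleotide content of purified recombinant octamers essentially unaffected.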